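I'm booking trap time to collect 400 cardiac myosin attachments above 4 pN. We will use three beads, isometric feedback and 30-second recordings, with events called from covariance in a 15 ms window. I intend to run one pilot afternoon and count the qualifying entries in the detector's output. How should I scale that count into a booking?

Your estimate assumes that one entry equals one physical event. A detector that briefly loses track of something will list it repeatedly, and may put the pieces in the wrong categories.

With feedback on, short covariance spikes can divide a single attachment. One molecule's pull may then count twice, or vanish as pieces below the dead time. Early pieces can also miss your 4 pN bin, because their baselines are taken under load. The booking could be wrong in either direction.

Repair the pilot list before counting it. Wherever a gap is under 30 ms, or two windows, and motor-bead force also stays away from baseline, treat the neighbouring entries as one attachment. Do this even with peak-to-peak detection. Next remove events under 30 ms and calculate forces using the baseline after final release. Divide 400 by the corrected hourly yield above 4 pN to get your recording hours.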